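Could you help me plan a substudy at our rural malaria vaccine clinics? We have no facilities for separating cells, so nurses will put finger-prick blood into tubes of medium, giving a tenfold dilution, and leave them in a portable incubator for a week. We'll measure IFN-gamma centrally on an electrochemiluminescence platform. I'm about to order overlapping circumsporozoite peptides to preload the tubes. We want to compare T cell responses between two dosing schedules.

Change the order to low-endotoxin recombinant circumsporozoite protein, used at 5 µg/mL. Peptides probably break down during long whole blood incubations, which could leave both schedules looking ineffective. Even a sensitive reader cannot measure cytokine that was never made.

Next, pilot your tubes, because the evidence is early and not every laboratory sees this. Test a familiar antigen as protein and as peptides, overnight and for a week, in sensitized and unexposed volunteers. Suspect the format if peptides succeed only overnight.

If you must use peptides, harvest the next morning, accepting a bias toward circulating effector cells.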